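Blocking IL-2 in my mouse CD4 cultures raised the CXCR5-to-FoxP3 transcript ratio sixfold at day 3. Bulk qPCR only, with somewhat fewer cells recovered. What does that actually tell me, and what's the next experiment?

It tells you that the balance of transcripts has shifted in the expected direction, but it doesn't yet show that you've made Tfh cells. My best bet is that much of the change is FoxP3 falling, since IL-2 sustains both its expression and Treg survival. CXCR5 may also have risen, because IL-2 represses the Tfh programme through STAT5 and Blimp-1. The lower yield leaves a third possibility, that you've changed which cells survive or expand.

First, go back to your Ct values and normalise each gene separately, ideally to two stable reference genes. Sixfold is only about 2.6 cycles, so a modest change in each would do it. If CXCR5 is coming up in the mid-30s, treat the ratio cautiously.

Next, repeat the culture with flow cytometry as the readout. Sort naive CD4 cells (CD44-low, CD62L-high, CD25-negative, and FoxP3 reporter-negative if available) and label them with CellTrace Violet. Compare your blocking antibody with an isotype control, adding a separate arm with about 100 U/ml human IL-2 plus the blocker as a rescue, provided the antibody is mouse-specific. Use three mice and harvest on days 2, 3 and 4. Stain for viability, CXCR5, PD-1, Bcl6 and FoxP3, and add counting beads. Stain CXCR5 before fixation, with a fluorescence-minus-one control and immunised lymph node cells, because the signal is often weak in culture. If your cultures contain TGF-β, plot CXCR5 against FoxP3, since it can induce both in the same cell and blocking IL-2 shifts these Tfr-like cells towards CXCR5 alone.

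More CXCR5-positive, Bcl6-positive, FoxP3-negative cells in absolute numbers, with higher expression at matched divisions, would support Tfh-like differentiation. Fewer FoxP3-positive cells with unchanged CXCR5 would point to lost Treg induction or maintenance. A higher CXCR5 percentage without higher numbers would be consistent with selection. If the effect disappears with naive cells and you originally used total CD4 cells, suspect loss of pre-existing Tregs.

If you do get a convincing population, sort it and test B cell help before calling it functional. If CXCR5 is too dim to gate, use Bcl6 staining alongside qPCR for Cxcr5, Il21 and Prdm1.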